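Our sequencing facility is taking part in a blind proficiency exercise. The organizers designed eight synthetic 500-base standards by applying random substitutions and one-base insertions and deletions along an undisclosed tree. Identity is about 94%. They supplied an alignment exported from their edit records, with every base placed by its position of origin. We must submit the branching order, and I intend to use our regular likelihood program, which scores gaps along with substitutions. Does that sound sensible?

The regular approach of scoring gaps column by column has a weakness: it believes that all bases in a column share an ancestor. When ClustalW or a similar program has estimated the columns, unrelated bases get packed together. That can wipe out the model's advantage for branching order even at 94% identity, making gaps as missing the slightly better choice.

Your columns, however, come from the organizers' edit records. No aligner had to guess them, so that source of error is absent. The indels are also one base each, which suits a model that counts columns independently. Go ahead as you intended.

1. Load the supplied alignment unchanged, with any automatic realignment turned off.
2. Keep the gapped columns, and estimate insertion and deletion rates along with the substitution parameters.
3. Search for the maximum-likelihood tree, and bootstrap the columns to assess support.
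4. Submit that topology, noting any weak branches.

Short branches may remain uncertain with only 500 bases, but treating these gaps as missing would discard real evidence about them.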